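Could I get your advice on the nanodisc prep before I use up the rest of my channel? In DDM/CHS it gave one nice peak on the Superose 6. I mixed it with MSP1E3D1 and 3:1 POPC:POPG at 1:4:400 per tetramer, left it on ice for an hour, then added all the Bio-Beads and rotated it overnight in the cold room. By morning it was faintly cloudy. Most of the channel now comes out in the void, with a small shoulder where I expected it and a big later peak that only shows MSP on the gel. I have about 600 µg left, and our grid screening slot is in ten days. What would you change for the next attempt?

I'd add more lipid and remove the detergent more slowly, testing small batches first. Your ratio gives 100 lipids per MSP, which is plausible once the channel takes up space, but the spare MSP needs about 130 to form empty discs. Cloudiness and stranded MSP suggest that the lipid wasn't fully dissolved or that the channel aggregated before discs formed.

- Dissolve the lipid in cholate at twice its concentration until completely clear, and keep about 15 to 20 mM cholate in the final mix.
- Try 40 µg each at 1:4:400, 1:10:800 and 1:10:1100. Extra discs help keep channels apart.
- Incubate channel and lipid for 30 minutes, then add MSP for another 30.
- Add washed, damp Bio-Beads in three portions, an hour or two apart, to about 0.5 g/mL total. Rock gently overnight without bubbles.

Spin each trial, run pellet and supernatant on a gel, and compare them on an analytical Superose 6, using tryptophan fluorescence if available. Include a detergent-only sample to check that the stock survives the night.

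If all three aggregate, try MSP2N2, especially if the membrane domain approaches 10 nm across. Scale up the winner by day five, and reserve 200 µg for grids in detergent, ideally GDN, so your slot is safe.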